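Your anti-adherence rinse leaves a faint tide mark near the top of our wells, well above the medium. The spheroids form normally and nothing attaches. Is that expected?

Yes, a faint mark like that is harmless. It is most likely a little rinse that dried at the highest point the liquid reached, above where your wash got to. Since it sits clear of the medium, and your spheroids form normally without attaching, the coating is doing its job and you can keep using those plates.

If you'd like to avoid it next time, use just enough rinse to cover the culture surface, and wash straight after aspirating with a slightly larger volume of warm basal medium or PBS. For a 24-well plate, 0.5 mL of rinse followed by 1 to 2 mL of wash is typical. Leave the wash in until you are ready to seed so that the surface doesn't dry.

There's no need to wipe the mark off, which would only risk contaminating the well or disturbing your spheroids.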